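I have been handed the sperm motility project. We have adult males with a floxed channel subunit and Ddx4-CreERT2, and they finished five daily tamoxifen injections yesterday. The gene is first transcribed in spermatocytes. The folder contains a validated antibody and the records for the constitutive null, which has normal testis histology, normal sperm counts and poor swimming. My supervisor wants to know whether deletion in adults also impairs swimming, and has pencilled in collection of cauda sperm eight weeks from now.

Is eight weeks sensible? A long wait causes trouble when spermatocytes need the gene to survive or advance. They can lose the protein within days without dividing, then die while their deficient precursors stall. The testis is left with cells that escaped deletion. For a gene like that, I would sample every two days from the last injection and collect before the counts fell.

But the null makes normal numbers of sperm. Cells without this subunit get through meiosis and reach the epididymis, so escapers have no advantage in production. I also need the wait, because the sperm now in the cauda were built before dosing. Mouse spermatogenesis takes about five weeks and epididymal transit adds another week or two. Eight weeks stays on the calendar.

Here is what I need to do.

1. I will keep tamoxifen-treated littermates without Cre on the same schedule, since the drug itself can affect the male reproductive tract.

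2. At collection, I will weigh the testes and fix one per mouse for routine histology.

3. I will release cauda sperm into medium at 37 °C and count them, keeping the time from dissection to recording the same for everyone.

4. I will record total motility, progressive motility and velocity with the genotypes concealed.

5. I will stain an aliquot from each male and score the fraction of sperm lacking the subunit. Recombination varies between animals, and a poorly induced male could look misleadingly healthy.

6. I will compare genotypes with the mouse as the replicate, showing each animal's negative fraction beside its motility.

There is no reason to spend animals on a series of collections this week. Those would only give me sperm that still carry the protein. I will book the motility analyzer for the date my supervisor chose.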